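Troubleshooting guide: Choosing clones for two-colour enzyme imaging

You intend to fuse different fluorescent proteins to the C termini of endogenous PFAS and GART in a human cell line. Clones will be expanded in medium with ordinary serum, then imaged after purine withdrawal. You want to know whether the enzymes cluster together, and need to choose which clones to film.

Possible problem: Purines salvaged from serum can sustain cells with defective synthesis, so bright, healthy clones might still misrepresent the normal pathway.

Why single fusions cannot settle it: In a budding yeast background, C-terminal epitopes on Arg2 and Arg5,6 jointly cause an arginine requirement, though neither visibly affects growth alone. The pair that fails there depends on genotype. Whether human purine enzymes respond similarly is an open question, which makes your combination worth testing.

Check: Take two independently derived, verified double-tagged clones, the untagged line and both single-tagged lines. Wash them and seed equal numbers in purine-free medium with dialysed serum, with and without hypoxanthine. Count cells over several doublings. Repeat with matched controls in every knockout background you will image.

Action: If either clone grows worse than the controls without hypoxanthine, suspend work with that pair. Moving or exchanging one tag might help, but the rebuilt cells must pass the same comparison. Start filming once both clones keep pace with their controls in both media.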